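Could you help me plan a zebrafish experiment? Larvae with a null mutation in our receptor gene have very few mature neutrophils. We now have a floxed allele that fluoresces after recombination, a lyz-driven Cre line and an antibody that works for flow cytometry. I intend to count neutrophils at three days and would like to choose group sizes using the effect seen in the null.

Run a pilot before borrowing that effect size. Larval neutrophils develop quickly, and they may mature before Cre has cut both alleles and the existing receptor has decayed. In mice, this kind of delay lets iNKT cells develop normally after PLZF-Cre deletion of Il2rb, despite a severe germline defect.

1. Sample across days two to five, scoring reporter-positive cells separately among immature and mature neutrophils. Genotype sorted cells to check that both copies are excised.
2. For each stage, compute receptor staining as (deleted − background) / (matched control − background). Base your prediction chiefly on this value.
3. Compare deleted and intact cells in the same samples. A declining deleted share with maturation suggests selection for escapees, whereas an increase suggests tolerated deletion.
4. Assay downstream signalling, without treating a decrease as cell loss.
5. Include null larvae as the benchmark.

Plan for a null-sized effect only if most cells lose the receptor before they need it. Otherwise, counts could be normal, which would demonstrate tolerance of that reduction alone. The mouse example cannot tell you how fast your own line acts.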